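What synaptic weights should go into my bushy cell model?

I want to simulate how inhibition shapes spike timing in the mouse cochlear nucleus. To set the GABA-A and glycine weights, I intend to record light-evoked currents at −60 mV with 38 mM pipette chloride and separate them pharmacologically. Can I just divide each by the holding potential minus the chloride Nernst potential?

That could leave your model with far too little GABA conductance. GABA-A responses can reverse up to about 30 mV below the Nernst value, and 10–15 mV below glycine responses, leaving hardly any current at −60 mV.

Not every lab finds this, so measure both reversals in roughly five cells, alongside drug-free drift controls. Run a voltage series, repeat it in strychnine for GABA-A, and take the difference for glycine. Slope estimates haven't been benchmarked against single-voltage ones here, but if the gap exceeds drift and error, give each model synapse its own measured slope and reversal.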